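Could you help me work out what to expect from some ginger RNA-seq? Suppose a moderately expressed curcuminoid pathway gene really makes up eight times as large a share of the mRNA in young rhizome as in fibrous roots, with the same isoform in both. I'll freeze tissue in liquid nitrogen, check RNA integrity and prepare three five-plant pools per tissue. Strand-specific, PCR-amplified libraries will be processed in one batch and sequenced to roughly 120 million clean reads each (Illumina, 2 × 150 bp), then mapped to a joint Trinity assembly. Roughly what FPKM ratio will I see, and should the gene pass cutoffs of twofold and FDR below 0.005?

The transcript begins with an eightfold difference in its share of mRNA. Freezing preserves that share, and the integrity check guards against unequal degradation. Rhizome starch and phenolics can reduce extraction yield, but largely remove RNA indiscriminately. Capture, fragmentation and PCR favour some sequences, yet the same isoform processed in one batch experiences nearly the same bias in both tissues, so this cancels.

At mapping, reads could be divided among redundant Trinity contigs or shared with paralogues. Division lowers both counts proportionally. Merging with a paralogue abundant in roots could compress the ratio, but paired 150-base reads usually distinguish all except very similar copies. Summing isoforms at gene level limits the splitting.

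FPKM then divides by length and mapped fragments. Differences in average transcript length between tissues can shift the ratio, but probably by tens of percent at most, whereas reaching the twofold cutoff requires a fourfold distortion. As a rough illustration, a 1.5 kb transcript at 40 versus 5 FPKM, with 50 million mapped pairs, yields 3,000 versus 375 fragments per library.

The expected FPKM ratio is therefore about eight, a log2 change near 3. With ordinary variation among pools, the gene should comfortably pass both cutoffs in a count-based test such as DESeq2.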